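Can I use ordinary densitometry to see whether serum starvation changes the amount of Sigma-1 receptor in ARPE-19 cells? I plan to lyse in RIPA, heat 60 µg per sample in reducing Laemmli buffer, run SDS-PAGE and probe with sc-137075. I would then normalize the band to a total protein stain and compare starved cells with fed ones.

Yes, read the blot as usual. The misleading background with this antibody and lysate appears at the top of heavily loaded native gels, where it can be mistaken for a large oligomer. You are measuring total receptor after SDS-PAGE, where sc-137075 gives one clean band, so no extra check is needed.

Choose an unsaturated exposure, measure the receptor band at about 25 kDa and subtract the local background. Divide by that lane's total protein signal, then compare the normalized values across independent starved and fed cultures.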